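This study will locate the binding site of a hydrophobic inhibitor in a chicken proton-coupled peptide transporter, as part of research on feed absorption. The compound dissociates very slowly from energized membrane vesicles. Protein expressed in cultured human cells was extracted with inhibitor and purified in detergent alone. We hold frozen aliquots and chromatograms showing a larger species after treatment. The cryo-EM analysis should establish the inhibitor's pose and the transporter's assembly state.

The primary sample will be dosed after purification with 100 µM inhibitor, in molar excess, for two hours on ice. Even very tight inhibitors can be absent following drug-free columns, yet bind purified protein without a gradient. Because findings differ among laboratories, we will check pocket density and conformation against an aliquot given no further drug, initially modeled as empty. The size shift will count as proof of neither occupancy nor oligomerization, since host complexes can copurify. Assembly assignment will await gels and mass spectrometry searched against the human proteome.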